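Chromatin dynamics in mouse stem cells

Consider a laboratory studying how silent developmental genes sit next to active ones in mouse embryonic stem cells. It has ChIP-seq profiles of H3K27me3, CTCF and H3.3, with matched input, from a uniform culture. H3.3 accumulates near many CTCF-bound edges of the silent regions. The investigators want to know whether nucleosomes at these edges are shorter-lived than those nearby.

Answering requires a direct measurement, such as metabolic labeling of newly made histones. The amount of H3.3 reflects which variant is deposited as well as how long it remains, and its overall correlation with exchange can reverse at particular classes of site. In cultured fly cells, the two rise together at GAGA factor sites, yet low-salt H3.3 peaks over locally reduced labeling at dCTCF-bound H3K27me3 borders. That evidence is narrow and does not predict the direction in mice.

First locate the edges. Using input-normalized H3K27me3 in 200 bp bins, calculate T = (L − R)/√min(L, R), where L and R are the left and right means, floored above zero. Select candidates with 4 kb flanks against a threshold from randomly resampled bins, then take the bin maximizing |T(4 kb) × T(600 bp)|.

Orient the edges alike and classify them by proteins bound within 1 kb, retaining CTCF sites elsewhere for comparison. For each class, overlay H3.3, labeling and nucleosome density from the same cells. Judge exchange by labeling at the H3.3 summit relative to its surroundings, allowing for occupancy. Until labeling is available, the supportable conclusion is enrichment alone.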